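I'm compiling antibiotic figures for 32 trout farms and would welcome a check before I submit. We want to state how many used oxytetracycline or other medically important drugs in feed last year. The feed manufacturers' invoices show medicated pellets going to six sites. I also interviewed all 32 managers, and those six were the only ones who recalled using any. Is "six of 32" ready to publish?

For now, publish it only as "at least six". If fish veterinarians supply premix for coating pellets on site, no manufacturer invoices it, and managers can overlook a brief course. Your sources would then share a blind spot.

Ask every veterinarian serving these sites for prescriptions and dispensing records. Pair each prescription with a pellet delivery or direct sale, and set aside those with neither. Add any newly identified purchasers to your six. I cannot say how large the gap is in trout, but if manufacturers prove to be the sole suppliers, your figure stands.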